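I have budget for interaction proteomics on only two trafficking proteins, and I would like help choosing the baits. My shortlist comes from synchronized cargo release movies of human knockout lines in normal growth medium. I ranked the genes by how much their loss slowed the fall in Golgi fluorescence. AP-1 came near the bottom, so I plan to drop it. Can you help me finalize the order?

Recheck the ranking before spending the money. AP-1 loss can look harmless because microtubule-dependent tubules keep removing cargo, apparently unsorted. Rerun the candidates and controls with and without 10 µM nocodazole, applied four hours before release and throughout imaging. Provided controls still export, calculate τ(knockout)/τ(control) from the exit time constants in each condition. Keep candidates in contention if their ratio rises in nocodazole, or if normally separate cargoes share tubules in untreated cells. Other factors may not be masked this way, and these ratios do not measure shares of normal traffic.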